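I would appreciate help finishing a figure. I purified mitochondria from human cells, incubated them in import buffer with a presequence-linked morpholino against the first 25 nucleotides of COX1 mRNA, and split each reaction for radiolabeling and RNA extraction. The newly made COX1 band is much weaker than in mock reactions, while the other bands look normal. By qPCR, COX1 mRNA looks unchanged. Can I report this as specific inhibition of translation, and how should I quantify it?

Yes, the usual reading fits. Extra care is needed when living human cells receive this kind of morpholino, because COX1 mRNA can then fall quickly and substantially even though the reagent cannot cleave it. You added it to mitochondria that were already isolated, where silencing leaves mRNA levels unchanged. Go ahead with the ordinary analysis.

1. Confirm that the lanes contain equal amounts of mitochondria, using a total protein stain, and choose an exposure without saturated bands.
2. Subtract background from the newly made COX1 band, divide by the loading signal, and express the result relative to mock. This is your evidence of silencing.
3. Repeat that calculation for the other translation products. Values near one show that the organelles still translate and that the effect is selective.
4. Check your reactions without reverse transcriptase, since mitochondrial DNA can amplify with the same primers.
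5. Subtract the mean Ct of several untargeted mitochondrial transcripts from the COX1 Ct. Subtract the mock difference from the treated difference to obtain ΔΔCt, and calculate 2^(−ΔΔCt). A value near one supports unchanged abundance.
6. Repeat with independent preparations, including a control conjugate, and plot synthesis beside RNA abundance with the variation shown.

If the numbers bear out your impression, report that the morpholino selectively inhibits COX1 synthesis in isolated mitochondria without detectably changing its mRNA. That claim needs neither a three-day time course nor an antibiotic comparison.

Keep the conclusion to this preparation and target. The loss in cells is tentatively attributed to impaired translation, since an internal-site morpholino spares both synthesis and RNA. However, results with ribosome inhibitors are mixed for unknown reasons, with labs seeing decreases, increases or no change. Transcripts also differ, so if you later move into cells, measure each target's RNA and repeat the protein labeling there.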